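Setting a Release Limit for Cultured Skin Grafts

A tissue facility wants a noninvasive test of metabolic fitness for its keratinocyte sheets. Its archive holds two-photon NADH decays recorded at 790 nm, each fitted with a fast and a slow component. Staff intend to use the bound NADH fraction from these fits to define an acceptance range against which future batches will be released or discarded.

A limit drawn from this archive could track keratin content. Keratin overlaps NADH in emission and location, and its roughly 1.5 ns decay is counted as bound NADH even when fits are excellent. Interference climbs steeply from about 780 nm.

First scan sheets and keratin-free cells across 725–810 nm. Lifetimes approaching 1.5 ns only in the sheets implicate keratin. Then build the acceptance range from fresh images at one wavelength within 720–750 nm, below that climb. Because some interference persists, compare batches by keratin immunoblot and call the bound fraction apparent.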